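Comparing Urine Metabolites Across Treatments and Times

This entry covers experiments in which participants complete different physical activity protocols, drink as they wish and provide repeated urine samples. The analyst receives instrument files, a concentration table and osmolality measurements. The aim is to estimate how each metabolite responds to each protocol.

1. Verify quantifiability in the most dilute samples from every treatment and time, because baseline detection does not guarantee later reliability.
2. Check raw concentrations against osmolality for a log-log slope near one, including within groups, because division assumes proportionality.
3. Withhold unreliable or dilution-independent metabolites from normalization. A steady value divided by half the osmolality doubles, so extra drinking would resemble a treatment response.
4. Record nondetects as censored, since imputed constants inflate in the same way.
5. Calculate log(concentration/osmolality) only for the metabolites that remain, as their dilution can be corrected.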